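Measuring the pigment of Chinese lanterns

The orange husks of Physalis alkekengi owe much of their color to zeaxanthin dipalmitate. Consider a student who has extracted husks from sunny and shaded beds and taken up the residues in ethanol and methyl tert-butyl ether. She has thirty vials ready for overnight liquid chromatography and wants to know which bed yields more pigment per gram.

Such extracts belong in an autosampler set to 20 °C, with 0.1–0.2% butylated hydroxytoluene included during extraction to limit oxidation. Refrigeration, the customary precaution, can become the largest error in the assay. At 10 °C, the diester may lose around a tenth of its signal every hour despite the ether. Crystallization is the likely, though unproven, cause, and neither antioxidants nor amber vials prevent it. Before running the batch, the student should inject her strongest extract hourly through one night and verify that its area stays level.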